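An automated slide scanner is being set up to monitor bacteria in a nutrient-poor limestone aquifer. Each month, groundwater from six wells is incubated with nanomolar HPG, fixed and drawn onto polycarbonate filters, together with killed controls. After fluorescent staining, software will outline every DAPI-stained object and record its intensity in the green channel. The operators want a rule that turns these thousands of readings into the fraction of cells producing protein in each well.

Click the filters with picolyl azide before any embedding, and scan the cells on gelatine-coated glass. The reason follows from what each reading contains.

Write intensity as I = keh + B, where h is incorporated HPG, e is click efficiency, k is the instrument response and B is background. Choose a threshold T that fewer than 2% of killed cells exceed. A cell then registers approximately when h > (T − B)/(ke). The margin T − B must cover background fluctuations, which generally grow with background. Sluggish cells have small h, so many fall below this limit. Scanning more objects cannot recover them, and raising camera gain amplifies background too.

We must therefore raise e and lower B. Copper-chelating picolyl azide raises e enough to roughly double detections in faint samples. Use 5–10 µM in fresh copper mixture for 30 minutes in darkness, then wash and dry. Deferring agarose avoids doubling B. Drying the filter cells-down on 3% gelatine and stripping it off divides B by about three.

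These factors come from limited marine work, so check background and cell recovery on duplicate groundwater wedges.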